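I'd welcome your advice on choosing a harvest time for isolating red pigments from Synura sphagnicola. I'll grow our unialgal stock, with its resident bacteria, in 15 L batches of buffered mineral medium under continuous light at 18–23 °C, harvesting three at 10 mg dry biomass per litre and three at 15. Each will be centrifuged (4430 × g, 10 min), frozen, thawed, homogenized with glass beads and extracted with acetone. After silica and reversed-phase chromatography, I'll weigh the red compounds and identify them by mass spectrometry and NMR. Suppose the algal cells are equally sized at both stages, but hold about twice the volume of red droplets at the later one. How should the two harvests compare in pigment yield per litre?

Your spin will pellet many of the resident bacteria along with the alga, and some bacteria make red pigments. To distort this comparison, though, they would have to supply a substantial share of the red material. In mineral medium they depend on carbon released by the alga, so they should be a small fraction of a healthy culture's biomass, with any pigment a small fraction of that. You can also see the red material accumulating inside the algal cells. It is reasonable to treat the yield as algal.

The later harvest should therefore give roughly three times as much pigment per litre. With equally sized cells of similar dry mass, going from 10 to 15 mg per litre means about 1.5 times as many cells. Each holds twice the droplet volume, and 1.5 × 2 = 3. The figure is approximate because it assumes a similar pigment concentration within the droplets and similar recovery through extraction and chromatography.

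Each 15 L batch will supply about 150 mg of dry biomass at the earlier stage and 225 mg at the later one, with the later material about twice as rich in pigment per milligram. You will most likely find the same main red compounds at both stages. Harvest at 15 mg per litre, where a single batch should provide about as much material for weighing and NMR as all three early batches combined.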